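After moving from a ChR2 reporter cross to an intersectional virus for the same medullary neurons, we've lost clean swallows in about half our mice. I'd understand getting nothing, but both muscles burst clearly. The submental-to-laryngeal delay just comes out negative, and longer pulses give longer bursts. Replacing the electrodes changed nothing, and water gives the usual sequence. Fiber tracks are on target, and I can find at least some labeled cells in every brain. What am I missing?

You probably have sparse or lopsided expression. In the postinspiratory complex, if that is your target, partial recruitment can activate both muscle groups without coordinating them. A swallow runs to completion in a fixed order, so reversed bursts that stretch with the pulse suggest you are driving motor output without fully engaging the swallow pattern generator. An intersectional virus needs infection plus two recombination events, so it can reach far fewer cells than a reporter cross, and finding some labeled cells doesn't establish that you have enough.

Count labeled neurons on each side through the whole nucleus, blind to outcome, and plot total count and asymmetry against response type and swallow probability. Include a few reporter brains. Whether number or asymmetry matters more is uncertain, so also compare unilateral with bilateral light in good responders. If the failures have poor expression, try a fresh or higher titer aliquot, inject bilaterally at two rostrocaudal levels, and allow four to six weeks. In mice already injected, try more power or trains, though light cannot replace missing cells.

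If counts and coverage are similar, look for labeling in neighboring motor or premotor neurons, which would call for smaller injections. The cross may also have included necessary cells that the intersection excludes, which a virus requiring only Cre would help test. An intersectional reporter line is the fallback for uneven infection.

Meanwhile, score reversed bursts confined to the pulse as atypical mixed responses, using each mouse's water swallows as the template for normal order. Calling them swallows inflates swallow probability, while calling them laryngeal activation hides the abnormality. Keep those animals in the comparison as a separate group.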